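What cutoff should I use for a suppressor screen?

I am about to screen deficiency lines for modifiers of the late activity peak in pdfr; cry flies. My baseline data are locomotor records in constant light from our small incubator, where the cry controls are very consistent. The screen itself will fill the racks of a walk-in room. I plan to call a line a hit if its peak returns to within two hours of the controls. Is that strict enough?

First check that there is a late peak to suppress in that room. In pdfr; cry flies, a lag of several hours under dim light can disappear under bright light, and in cry Pdf flies it can reverse. A well-lit rack could therefore make nearly every line a hit. Your consistent controls offer no protection, because their timing is largely insensitive to brightness.

Before screening, run both baseline stocks at approximately 30, 300 and 1,000 lux, with about 30 flies per combination and the same temperature and entrainment. Get each animal's fitted cosine peak on the second day, while it is still rhythmic. Take the difference of circular means at each level, wrap it into ±12 hours and bootstrap a confidence interval. Do this twice, since variation between runs alone can exceed your proposed cutoff.

Then screen at a metered intensity where the gap is dependable, with unmodified double mutants on every rack. Set the cutoff from the variation you see there. Retest hits at all three levels, checking period and rhythmicity, before calling them suppressors.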